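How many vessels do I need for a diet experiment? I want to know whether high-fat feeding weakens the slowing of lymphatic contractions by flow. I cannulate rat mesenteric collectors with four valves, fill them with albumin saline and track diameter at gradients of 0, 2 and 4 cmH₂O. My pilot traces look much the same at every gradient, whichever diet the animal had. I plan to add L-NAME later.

Best answer: Flat traces like these arise even in healthy vessels, probably because long segments resist flow and generate too little shear to release much nitric oxide. More animals won't fix that. Cut two-valve segments, which usually respond in ordinary albumin saline, and confirm this in your controls first, since the evidence is limited. If you must keep three or four valves, add 1 mM L-arginine to the luminal solution and report the response as enhanced. Apply 100 µM L-NAME only to separate, unsupplemented two-valve vessels, because arginine often overcomes the block.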